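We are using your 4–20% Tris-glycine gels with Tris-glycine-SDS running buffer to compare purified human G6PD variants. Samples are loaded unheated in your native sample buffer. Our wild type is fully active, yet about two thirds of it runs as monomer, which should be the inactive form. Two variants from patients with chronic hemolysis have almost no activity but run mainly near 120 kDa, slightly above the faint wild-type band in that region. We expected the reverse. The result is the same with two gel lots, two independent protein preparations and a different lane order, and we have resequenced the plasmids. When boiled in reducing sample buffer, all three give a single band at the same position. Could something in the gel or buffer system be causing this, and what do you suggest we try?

Yes, the most likely cause is the SDS in the running buffer. It enters the gel and reaches your samples during the run, so even with native sample buffer and no heating, you are measuring resistance to SDS.

Normal G6PD dimers are noncovalent and mostly separate under these conditions, which explains your active wild type running as monomer. Severe variants with impaired structural NADP+ binding can form a distorted, inactive dimer that resists dissociation and migrates more slowly, which fits your 120 kDa band. This pattern may not hold for every variant or gel system, so check it with your proteins.

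We suggest the following, in this order:

- Repeat the run with native running buffer (25 mM Tris, 192 mM glycine, about pH 8.3). Most precast Tris-glycine gels contain no SDS, but confirm this on your product sheet. Rinse the tank thoroughly, load 2 to 5 µg per lane and run cold at 100 to 125 V with a native standard. Wild type should run mainly as dimer or tetramer.
- On your current system, compare unheated samples with and without 50 mM fresh DTT, alongside samples boiled in SDS without reductant. A band that survives boiling but is removed by reduction is disulfide-linked, whereas one removed by boiling alone is noncovalent. If disulfides are responsible, include 1 mM TCEP throughout purification.
- Confirm the sizes by size-exclusion chromatography, ideally with multi-angle light scattering. In 80 mM sodium phosphate (pH 8.0), expect some tetramer from wild type, but mostly dimer and no tetramer from variants with this defect. Native mobility also depends on charge, which your substitutions may alter. If the native gel smears and no column is available, try blue native PAGE.

Keep protein concentration, pH and NADP+ identical across samples, since all affect G6PD assembly, and spin the samples before loading to remove precipitate.

A thermal shift assay would help show whether the variants are also destabilized. Please don't use the current band ratios as a measure of active dimer. Instead, quantify each band near 120 kDa separately as a fraction of the lane, and treat more slow dimer than wild type as a likely defect.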